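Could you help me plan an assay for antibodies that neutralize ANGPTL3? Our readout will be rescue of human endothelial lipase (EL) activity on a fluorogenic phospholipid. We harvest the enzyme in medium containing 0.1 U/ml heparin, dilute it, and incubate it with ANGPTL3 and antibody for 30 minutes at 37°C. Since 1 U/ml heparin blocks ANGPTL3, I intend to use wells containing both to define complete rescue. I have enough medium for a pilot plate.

The most important change is to give the heparin wells their own baseline. That dose blocks ANGPTL3, but it also shortens soluble EL's half-life at 37°C from around 25 minutes to around 15. After your incubation, fully protected wells could look about 40% inhibited, and using them to define complete rescue would flatter your antibodies.

1. Calculate the heparin carried over from harvest and equalize it across wells. A residual 0.008 U/ml should leave ANGPTL3 inhibition intact, but check stability against a heparin-free harvest.
2. Prepare EL alone, with ANGPTL3, with heparin, and with both. Add heparin before ANGPTL3, since it cannot undo existing inhibition. Run each antibody with and without ANGPTL3 too.
3. Assemble everything cold to slow decay, then incubate at 37°C, because ANGPTL3 works poorly at lower temperatures.
4. In the pilot, withdraw aliquots at 0, 5, 10, 20, 30 and 60 minutes. Read at room temperature and take blank-subtracted linear slopes.
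5. Fit ln(activity) against time, omitting readings near background. The half-life is ln(2)/k, where k is the negative of the fitted slope. If the plot bends, interpolate the time to 50% activity. Compare within one enzyme batch.
6. Calculate inhibition as 1 − (activity with ANGPTL3 / activity without), matching time, heparin and antibody. Complete rescue means that this value reaches zero. Dividing by starting activity cannot substitute, because it leaves different decay rates uncorrected.
7. Add heparin to a control aliquot after incubation, just before reading. An immediate drop suggests assay interference, whereas a gap that requires incubation indicates faster inactivation.

With full protection, the two heparin curves should coincide and decline faster than EL alone. Treat my half-lives as planning figures and use your pilot's values. The evidence is thin, the mechanism is unknown, and other doses may behave differently.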